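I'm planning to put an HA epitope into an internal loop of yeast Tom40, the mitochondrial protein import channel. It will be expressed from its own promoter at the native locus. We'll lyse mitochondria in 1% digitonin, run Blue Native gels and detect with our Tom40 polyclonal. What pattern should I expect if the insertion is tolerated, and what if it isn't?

Most people would first fear overexpression artefacts, but your native promoter and locus answer that.

I'd think more about using a single reagent to recognise a protein both loose and tightly surrounded. Covered targets read as missing ones. Plant anatomists meet this when layers of oat grain stay almost blank with an antibody to xylan, a wall polymer they do contain, probably because acetyl groups shield it.

Here the insertion could remove dominant epitopes and partner subunits could screen the remainder. A tolerated insertion might give the normal large band, but it might give only a small one, exactly like a damaging insertion.

In bacterial porins, a polyclonal can miss a mutant's full complex, and anti-tag can also fail, though masking is unproven. For Tom40 that is only grounds for checking. Probe twin native blots with your serum and anti-HA, each titrated on native material, alongside untagged wild type. Separately, measure precursor import into isolated mitochondria. Claim impaired assembly or stability when both antibodies show only smaller forms and import changes accordingly; a specific large band with either means that some complex forms, though a partial defect remains possible.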